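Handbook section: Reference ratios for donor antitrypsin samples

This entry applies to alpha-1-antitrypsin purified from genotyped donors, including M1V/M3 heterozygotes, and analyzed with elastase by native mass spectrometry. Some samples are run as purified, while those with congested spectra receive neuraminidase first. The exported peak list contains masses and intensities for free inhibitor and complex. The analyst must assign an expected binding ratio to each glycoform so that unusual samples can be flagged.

1. File references by variant and treatment, because digestion can change function. Core fucose stays on desialylated M1V but no longer favors complex formation, probably because it acts through the sialylated tips.
2. Use one reference for matching mono- and non-fucosylated desialylated M1V, and two for sialylated M1V. Untreated references would falsely flag digested fucosylated forms as weak binders.
3. Keep M3 peaks apart. They are only 14 Da lighter and show no fucose effect even when sialylated, so pooling dilutes the M1V effect.
4. Verify that digestion is complete, since one sialic acid (291 Da) can pass for two fucoses (292 Da).
5. Validate with both treatments at the same substoichiometric elastase dose, because dose changes the ratios. Where peaks resolve, calculate R = complex/free, then F = R(monofucosylated)/R(non-fucosylated), in at least three independent experiments.
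6. Approve a shared reference only if F and its uncertainty fit the tolerance around one. For digested M1V, a high F suggests residual sialylation or adduct overlap.
7. Revalidate for each new inhibitor, because some, including alpha-1-antichymotrypsin, retain glycan effects after desialylation.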